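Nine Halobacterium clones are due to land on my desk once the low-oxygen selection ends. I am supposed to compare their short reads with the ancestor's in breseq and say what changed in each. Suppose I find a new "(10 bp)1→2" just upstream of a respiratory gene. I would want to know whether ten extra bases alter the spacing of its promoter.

Such an entry comes either from replication slippage or from an insertion sequence duplicating its target. In Halobacterium, breseq can print only the 8–11 bp repeat and leave out an element of a kilobase or more. My spacing argument would then describe a promoter that does not exist.

So I will log this call as a probable insertion. I will order primers for both flanks, compare the PCR band with the reference length, and Sanger-sequence the product to see what is there before I interpret the promoter.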